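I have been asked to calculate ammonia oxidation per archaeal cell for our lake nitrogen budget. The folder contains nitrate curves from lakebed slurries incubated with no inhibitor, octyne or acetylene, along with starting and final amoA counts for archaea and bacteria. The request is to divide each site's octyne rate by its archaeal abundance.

My numerator might be largely bacterial. Even topped-up octyne can leave sediment bacteria working, which would inflate every per-cell rate. I don't know whether that happens in this lake, so I'll first look for bacterial amoA increasing alongside nitrate in the octyne slurries. Wherever it does, I'll fit growth and nitrate production across that site's treatments together, leaving the surviving fraction of bacterial activity free to vary. Only the fitted archaeal rate belongs in my division. Where I can't constrain that fraction, the budget gets an upper bound.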